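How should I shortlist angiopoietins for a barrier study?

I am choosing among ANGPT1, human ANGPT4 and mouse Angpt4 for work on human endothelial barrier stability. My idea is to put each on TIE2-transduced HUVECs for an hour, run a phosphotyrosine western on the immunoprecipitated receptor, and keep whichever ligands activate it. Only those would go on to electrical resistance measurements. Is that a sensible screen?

Mouse Angpt4 is the candidate your screen could wrongly discard. Under those conditions its western signal is relatively low, but it does activate TIE2 where neighboring cells meet.

Seed coverslips alongside your dishes. Once they are confluent, apply each ligand at 500 ng/ml for the hour, with an unstimulated set as baseline and ANGPT1 as the positive control. Co-stain for total TIE2 and phospho-Tyr992 TIE2, and take confocal images of cells picked at random. Trace a few hundred junctions per treatment over repeat experiments, divide the phospho signal by the total signal in each, and compare with baseline. Probing parallel lysates with that same phospho-Tyr992 antibody will tell you whether a matched western could do the job, which is still an open question.

ANGPT1 and human ANGPT4 give clear bands, so westerns remain fine for them. Whether any ligand tightens the barrier is for your resistance measurements to settle. Shortlist every ligand that is positive in either assay, and use imaging to follow any that shows up only at junctions.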